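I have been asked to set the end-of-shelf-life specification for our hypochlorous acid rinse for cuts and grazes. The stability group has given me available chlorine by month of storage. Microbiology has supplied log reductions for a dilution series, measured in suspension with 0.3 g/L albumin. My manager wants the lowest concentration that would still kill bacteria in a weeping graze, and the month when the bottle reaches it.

The expiry date inherits any error in that concentration, so I need to check what the chlorine was competing with. It met little besides albumin. Wound fluid also carries protein fragments, which probably exhaust it faster. A rinse near 0.005% can look excellent in this assay yet do nothing in acute exudate, so my date could be far too late. Switching to high albumin with erythrocytes could push me into the opposite error. I need the right composition more than the right protein total.

I will request the series again, with cells suspended in sterile pH 7.2 broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g salt. We will combine 1 mL with 1 mL of 3 g/L bovine albumin, wait two minutes and add 8 mL of rinse. That leaves 2 g/L peptone and 0.3 g/L albumin. We will neutralize after 1, 5 and 15 minutes.

This surrogate is only lightly validated, so I want the borderline concentrations confirmed in acute exudate. Then I can read the month off the stability curve.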